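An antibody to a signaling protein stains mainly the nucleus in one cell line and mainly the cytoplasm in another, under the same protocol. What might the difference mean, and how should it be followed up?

The difference may well be real. Many signaling proteins, including ERK, STATs and YAP, shuttle according to pathway activity, so the lines may differ in mutations, autocrine signaling or response to crowding. They could also express different isoforms. The main alternative is that one line has little target and you are seeing a cross-reacting protein.

I would follow it up in this order.

1. Knock down or knock out the target in both lines, since specificity in one does not establish it in the other. Any pattern that persists despite good depletion is background. A second antibody to another epitope is the next best test.
2. Blot both lines to compare abundance and look for different sizes or extra bands.
3. Match cell density, serum and time since feeding. Compare 4% formaldehyde plus Triton with cold methanol, because extraction and epitope masking can vary between lines.
4. Serum starve, then stimulate or inhibit the pathway, sampling over roughly 5 to 120 minutes. Movement in the expected direction is strong evidence for regulation. Nuclear accumulation after leptomycin B, at 10 to 20 nM for two hours, suggests CRM1-dependent export.
5. Confirm by fractionation or a modestly expressed tagged protein, and sequence the transcript if the location will not shift.

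Measure nuclear to cytoplasmic ratios in confocal sections across three experiments, as cell shape alone can mislead the eye.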